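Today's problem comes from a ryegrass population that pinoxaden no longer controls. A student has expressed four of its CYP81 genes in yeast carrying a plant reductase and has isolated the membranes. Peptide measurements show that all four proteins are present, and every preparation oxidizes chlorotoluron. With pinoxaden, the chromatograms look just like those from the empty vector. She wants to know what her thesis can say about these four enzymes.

So far, she can say only that she detected no product in microsomes. Ask yourselves what shows that her assay could have revealed pinoxaden oxidation. The peptides show that protein exists, and chlorotoluron shows that it works on chlorotoluron. Neither answers the question. Some CYP81s give nothing from pinoxaden or clodinafop as microsomes, yet make a little oxidized product in living yeast. Longer exposure might explain this, but that idea is untested.

Her most important move is therefore to feed intact cells. First, she induces dense cultures of all four strains and an empty-vector strain. If she can obtain an enzyme known to oxidize pinoxaden, she includes that too. Second, she adds pinoxaden and incubates for 24 hours. Third, she spins out the cells and compares the supernatants by LC–MS. She should expect any product peaks to be small, so the empty vector is essential for showing what the yeast and medium do unaided. Fourth, she checks any extra peak by accurate mass and fragmentation.

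That known enzyme also belongs in her microsomal assay, since each format needs its own validation on pinoxaden. She can repeat it with 250 µg of protein, 200 µM herbicide and 1 mM NADPH in 100 µL of 50 mM Tris-HCl, pH 7.5, including empty-vector and NADPH-free tubes. After up to 120 minutes at 28 °C, she adds one volume of acetonitrile:hydrochloric acid (99:1), centrifuges, and injects 5 µL.

If only the cultures give product, she reports turnover, but no specific activity. If both formats are blank and she has no pinoxaden positive control, she writes "not detected" and states that limitation.

Had her herbicide been nicosulfuron, I would have sent her to microsomes first, with maize CYP81A9 as the control. For that compound, it is the intact cells that can hide an active enzyme.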